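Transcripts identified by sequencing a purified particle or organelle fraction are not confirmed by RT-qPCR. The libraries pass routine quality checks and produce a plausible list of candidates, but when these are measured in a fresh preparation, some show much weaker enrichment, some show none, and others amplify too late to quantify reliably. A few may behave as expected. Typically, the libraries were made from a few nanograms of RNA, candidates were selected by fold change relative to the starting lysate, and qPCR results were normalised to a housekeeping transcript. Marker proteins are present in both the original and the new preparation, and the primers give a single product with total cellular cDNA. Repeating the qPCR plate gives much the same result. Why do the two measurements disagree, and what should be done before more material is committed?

Most likely, ranking low-input libraries by fold change selected noise: a few amplified molecules can look highly enriched, then regress on retesting. Housekeeping normalisation adds error because that transcript may be scarce or variably recovered in the fraction. Preparations may also differ in purity, which positive markers cannot show. Cellular RNA that merely co-purifies can look enriched over lysate and may survive nuclease treatment.

First, run qPCR on any original RNA. Failure there implicates the libraries or assay, while success implicates preparation differences. Check raw counts, duplication and read coverage, since primers can miss the fragments sequenced, and test primer efficiency at fraction-level input.

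Reselect candidates with solid counts across replicates. Measure percentage of input recovered, using a spike-in added before extraction, alongside depleted transcripts, contaminant markers and no-RT controls. Pilot this against a mock purification before scaling up, using digital PCR for scarce targets. Where possible, use the same fraction from identically processed cells lacking the particle, compare equal volumes, and pursue candidates that exceed this background.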